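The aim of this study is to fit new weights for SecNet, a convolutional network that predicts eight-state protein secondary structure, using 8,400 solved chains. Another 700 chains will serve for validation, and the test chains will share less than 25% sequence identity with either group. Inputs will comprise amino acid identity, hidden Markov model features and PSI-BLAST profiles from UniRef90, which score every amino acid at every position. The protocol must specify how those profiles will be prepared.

We will save the profiles from search rounds 1 and 2 and concatenate their raw log-odds blocks, giving 40 features per residue. In SecNet, the conventional choice of round 3 alone is nearly two percentage points less accurate, and the conventional sigmoid transform costs about half a point.

Before the full run, a subset will be searched for three rounds with every profile retained. Round 1, round 3 and the two-round stack will each be used for training, raw and transformed, with three seeds. A paired bootstrap over the shared validation chains will estimate noise.

A collaborator asks, "Can we really count on that gain, and what happens if it doesn't turn up?"

It is dependable enough to set our starting point, because we are using the network and database in which it occurs. Other laboratories report mixed outcomes, which is why the subset comes first. If the interval is too wide to reveal a useful gain, we will add chains. If the conventional recipe wins, we will use it, and if they tie, we will run the cheaper search.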